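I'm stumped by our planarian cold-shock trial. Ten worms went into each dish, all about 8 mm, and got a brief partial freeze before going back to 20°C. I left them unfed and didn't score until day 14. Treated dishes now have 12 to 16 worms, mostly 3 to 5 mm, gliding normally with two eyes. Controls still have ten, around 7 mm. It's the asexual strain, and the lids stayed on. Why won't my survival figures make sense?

Your worms almost certainly broke into pieces and regenerated. Fourteen days at 20°C is enough for fragments to grow eyes and glide normally, so you're counting pieces, and one original worm can contribute several. The controls' slight shrinkage is normal for unfed animals.

There are two likely routes:

- The freeze killed patches of tissue, leaving separate living pieces. This is my best bet, and would show as lesions and breakup in the first day or two.
- The worms underwent fission afterwards, as asexual strains readily do. You would see healthy-looking worms dropping tails, usually over the following days.

You can't recover survival from these counts, because dead worms disintegrate and fragments mask the losses. Report this trial as worms present per worm treated. Photographing them now for total body area against controls will give a rough measure of tissue remaining.

Next time, put one worm per well in 12-well plates, with 20 to 30 per group and controls housed identically, since isolation itself encourages fission. Starve them for a week beforehand, and check at 2 hours, daily for a week, and on day 14, changing any fouled water. Count an original as surviving if its well holds at least one regenerated worm, and score fragmentation separately. If splitting still gets in the way, try 4 to 5 mm worms, which rarely fission.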